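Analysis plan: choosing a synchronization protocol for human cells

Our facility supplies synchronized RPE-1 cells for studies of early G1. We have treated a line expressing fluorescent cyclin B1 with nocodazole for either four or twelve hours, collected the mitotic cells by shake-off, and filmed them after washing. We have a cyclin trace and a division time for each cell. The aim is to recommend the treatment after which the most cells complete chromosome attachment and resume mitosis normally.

The existing traces will be scored as "onset of cyclin B1 degradation (APC/C activation)", with attachment recorded as unknown. In budding yeast released from prolonged nocodazole arrest, over half of the cells that fully degrade cyclin B can start while Mad2 remains at kinetochores. Neither a lag nor a completed division excludes this slippage. That proportion is not established for human cells, so we will measure ours before recommending a treatment.

1. We will repeat both releases, filming tagged Mad2 alongside cyclin B1 in stacks spanning all the chromosomes.
2. We will locate the sustained decline in each smoothed, background-corrected cyclin trace, tallying arrested cells and partial declines separately.
3. We will take each cell's maximum after deconvolving, maximum-projecting and Laplacian-of-Gaussian filtering the Mad2 images. We will calibrate a cutoff on untreated late-metaphase cells and test neighbouring values.
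4. At degradation onset, Mad2 above the cutoff will count as slippage, and Mad2 below it as checkpoint satisfaction.

Treatments will be ranked by the fraction satisfying the checkpoint. Since Mad2 reports attachment indirectly, we will also score segregation errors.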